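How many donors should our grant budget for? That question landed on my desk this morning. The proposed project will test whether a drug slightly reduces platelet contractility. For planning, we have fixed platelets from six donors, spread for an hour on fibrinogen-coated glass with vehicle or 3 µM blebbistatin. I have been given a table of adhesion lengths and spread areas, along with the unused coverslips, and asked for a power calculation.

The calculation depends on choosing an endpoint that responds. Mild myosin inhibition can remove about half the traction while hardly altering either column in this table. Powering on those would demand an enormous cohort for the wrong measurement. The expected change is looser molecular packing, so the spare coverslips must become a super-resolution pilot.

1. I will process each donor's conditions side by side, matching labelling, acquisition and blinking correction, and select regions blind in roughly 20 to 50 cells per condition.
2. Vinculin gets its own coverslips, labelled with Alexa Fluor 647 for STORM. I will cluster points within adhesions by DBSCAN, initially with a 17 nm radius and a 15-point minimum. I will check those against localisation precision and background in controls, lock them, and test neighbouring values.
3. I will record clusters per adhesion area, cluster area, localisations per cluster and localisations divided by cluster area. Treatment should enlarge clusters and thin them out. These counts are not numbers of molecules.
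4. Phalloidin and myosin IIA go to STED with pixels near 20 nm. Across each bundle, I will divide background-subtracted integrated intensity by full width at half maximum. For myosin, I will use a constant threshold and take median cluster intensity per cell. Both should decrease.
5. Length, alignment and spread area remain as controls that should stay nearly flat.
6. After averaging within cells, I will calculate each donor's treated-minus-vehicle difference. For a prespecified packing endpoint, 80% power at two-sided 5% significance needs about 7.85 × (SD of differences ÷ target difference)² donors, plus a few for small samples.

Published support is narrow, my pilot is small, and our drug may be weaker than the benchmark, so I will budget conservatively. I will also include micropost measurements, since packing only indicates force indirectly.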